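At a glance, I would have called it a soluble protein. In leaf cells kept dark, a protein bound for the chloroplast's internal membranes can linger in the surrounding fluid, probably because insertion needs a light-driven proton gradient. Illumination lets it finish the journey. What I take from this reading is that a cell's state can decide whether a finished protein gets delivered.

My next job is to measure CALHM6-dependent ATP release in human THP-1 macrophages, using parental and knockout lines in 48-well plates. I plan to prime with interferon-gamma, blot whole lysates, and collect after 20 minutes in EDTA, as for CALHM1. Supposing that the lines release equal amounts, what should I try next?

I would know only that the protein had been made, and one paused on its route can't do its job. CALHM6 probably waits inside until activation recruits it to the surface, so primed cells may be my dark plate and stimulation my light. I could wrongly write off the human channel, although I have no reason to invoke proton gradients.

In mouse macrophages, brief calcium removal reveals no CALHM6-dependent release despite strong expression. For THP-1 that is only a suspicion, so I'll pilot the successful mouse conditions beside EDTA. Unprimed cells will get 50 µg/ml poly(I:C) and 100 ng/ml LPS in normal calcium-containing medium, with 1 mM ARL 67156 throughout to preserve ATP. After three undisturbed hours, I'll compare each line's rise over its inhibitor-only wells.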